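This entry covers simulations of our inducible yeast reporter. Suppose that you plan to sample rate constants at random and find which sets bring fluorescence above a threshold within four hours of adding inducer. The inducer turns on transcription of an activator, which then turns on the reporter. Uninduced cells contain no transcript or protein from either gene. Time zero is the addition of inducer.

1. List what the cells contain at time zero. A zero start can mislead when it omits regulators that are already expressed, as with ci and ptc in the von Dassow segment polarity model, where it loses most workable parameter sets. Here the activator and reporter are absent before induction.

2. Set both transcripts and both proteins to zero for every parameter set. These are the real initial conditions, so no preliminary steady-state calculation is needed.

3. Switch on the inducer and integrate for four hours. The time taken to accumulate activator is part of the response. Preloading it would shorten that delay and could let slow circuits pass.

4. Score each set against the fluorescence threshold, using the same threshold throughout so that the sets are comparable. Rerun any integration that ends in a solver error, because that says nothing about the circuit.

5. Keep the sets that cross in time and reject the others. They have been tested from the state the cells actually start in, so report the passing fraction from these runs.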